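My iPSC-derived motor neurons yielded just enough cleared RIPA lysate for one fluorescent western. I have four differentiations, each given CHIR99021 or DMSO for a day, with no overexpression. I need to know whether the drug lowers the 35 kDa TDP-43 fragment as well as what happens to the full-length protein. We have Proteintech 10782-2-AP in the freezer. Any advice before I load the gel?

Spend your one blot on Abcam ab57105, diluted 1:1,000, with a near-infrared anti-mouse secondary. Despite its overlapping immunogen, your freezer antibody can pick up full-length TDP-43 yet overlook the scarce fragment, concealing a fall of over half after GSK3 inhibition. Scanning harder may only brighten the background.

This advice traces to one lab's neuroblastoma work, and others have had mixed outcomes. Before committing your neurons, try both antibodies on expendable, unstressed human cell lysate. Then verify that your neuronal DMSO bands are strong enough to reveal a drop that large.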